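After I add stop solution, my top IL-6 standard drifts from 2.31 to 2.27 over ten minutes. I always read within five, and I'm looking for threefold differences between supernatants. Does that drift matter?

No, that drift doesn't matter. A fall from 2.31 to 2.27 is under 2% in ten minutes, and probably about half that by the time you read. That is smaller than ordinary variation between duplicates and far too small to create or hide a threefold difference.

Assuming you use TMB, the yellow product normally fades a little after stopping, most noticeably in the strongest wells. Your standards and samples sit for about the same time, so the curve on each plate accounts for most of even that small change.

Keep adding stop solution in the same order and at the same pace as the substrate, and carry on reading within five minutes. There is no need to correct or repeat anything because of this.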